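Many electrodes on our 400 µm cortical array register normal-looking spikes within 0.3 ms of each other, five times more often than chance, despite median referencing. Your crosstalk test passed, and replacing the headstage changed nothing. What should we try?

I'd first suspect shared background voltage pushing electrodes across threshold together, and whiten across channels before detecting spikes. Median subtraction leaves residuals when a signal's size differs between channels, and the resulting crossings can look like normal spikes. Neural synchrony is rarely that tight across a 400 µm array.

You'll need continuous voltage. High-pass at 300 Hz, drop dead channels and subtract the median. Apply ZCA whitening, which keeps each output tied to its electrode, and mark events beyond 3σ. Re-estimate the covariance from the unwhitened data without those events, so it describes the background, and use that to whiten the whole recording. Detect negative crossings, starting at 6σ, and reject deflections beyond 20σ.

The benefit may vary, so check that coincidences fall towards chance at all electrode distances while most channels keep their rates and waveforms. Until then, treat spike count correlations as possibly inflated.

If the excess persists, average the unfiltered, non-median-referenced broadband around the coincident events and work through these possibilities.

1. If the same waveform appears almost everywhere at zero lag, suspect the reference. Switch to the other reference wire if you have one, and check the ground connection.

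2. If events cluster around chewing, licking, movement or reward, suspect muscle or equipment artefact. Compare with quiet rest, disable the reward hardware briefly, and secure the cable.

3. If particular pairs share events, with one always carrying a scaled copy of the other, suspect leakage in the connector, wire bundle or array. A bench crosstalk test and a headstage swap would both miss the implanted side. Map the pairs onto the pinout, clean and dry the connector, and compare impedances with earlier values. If it persists, keep one channel per affected group.

4. If the excess only appears after referencing, the median may be injecting signal into quiet channels. Exclude dead and noisy channels and compute it separately for each bank.

Alternatively, regress each channel on distant channels, which allows each its own gain. With only spike times, report the excess, remove events crossing threshold on more than about 10 to 20% of channels within 0.3 ms, and check whether your conclusions change. That misses events shared by fewer channels. Both removal and whitening can distort real synchrony, so avoid fine-timing claims afterwards.

Check your chance estimate too, by jittering spikes within about 5 ms, because shared rate fluctuations can produce a fivefold excess. A broad correlogram peak with no narrow central spike would point to real population activity.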